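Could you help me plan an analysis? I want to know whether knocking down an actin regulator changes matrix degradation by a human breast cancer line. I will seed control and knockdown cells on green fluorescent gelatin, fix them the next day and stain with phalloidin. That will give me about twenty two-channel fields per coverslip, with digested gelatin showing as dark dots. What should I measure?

Measure the dots under cells and the dots on open gelatin separately. In a mouse melanoma line, distant dots can change far more than the count beneath each degrading cell. Under-cell scoring misses that change, and pooling hides the difference. This is not established for breast cancer, so check your own cells.

1. Seed equal numbers sparsely and incubate for the same time. Include a gelatin coverslip without cells.
2. Threshold the phalloidin image and subtract the cell area from the field area.
3. Report the percentage of cells with underlying dots, underlying dots per degrading cell, and outside dots divided by cell-free area.

If your lines differ in outside dots, track live cells on the same gelatin, since the dots could be footprints. Protease on secreted vesicles is another possibility. Before proposing it, run zymography and immunoblots on serum-free conditioned medium loaded by cell count, then deplete the candidate protease and recount. This tests release and dependence without proving the route.

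If outside dots do not exceed the blank, use the under-cell counts. If they do, report both compartments.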